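Sparse labelling is meant to light up a few neurons so that their branches can be traced. A dilute driver vector switches on a fluorescent one. The dilution that suits the hippocampus can leave cerebellar Purkinje cells dark, probably because they need more driver to trip the switch.

Similarly, the yeast complex CORVET, which ties membranes together, seems inactive on vesicles made for its relative HOPS. Given five to ten times more of one signalling lipid, in a suitable background mixture, it works. In both cases, a borrowed dose makes a capable system appear incapable.

Users should bear this in mind with requests like the following.

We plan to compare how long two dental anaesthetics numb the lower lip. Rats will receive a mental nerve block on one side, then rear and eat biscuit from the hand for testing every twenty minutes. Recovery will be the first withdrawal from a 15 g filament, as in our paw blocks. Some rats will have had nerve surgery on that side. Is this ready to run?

Not yet. The filament is your borrowed dose, and the lip is the more demanding target. A fully recovered rat may ignore 15 g, so you would overestimate both drugs' duration, or record no recovery.

Keep the feeding posture, allowing about 12 days of training. Thresholds measured this way average about 16–32 g, so use a series from 1.6 to 40 g, including 26 and 33 g. Take three baselines, flag failures to respond at 40 g, and define recovery as return to that side's pre-injection threshold, with saline controls.

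Don't use the opposite lip as the standard in operated rats. Its threshold can rise after surgery, making the operated side seem hypersensitive, so follow each side separately alongside shams.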